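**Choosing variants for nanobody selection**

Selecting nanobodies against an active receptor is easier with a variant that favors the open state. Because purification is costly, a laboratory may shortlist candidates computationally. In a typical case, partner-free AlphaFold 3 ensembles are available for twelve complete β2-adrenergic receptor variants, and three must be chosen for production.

Picking the widest models could reward variants whose disordered C-terminal tails were predicted inside the G protein cavity. Even a low-confidence tail can wedge the helices apart, and deleting its atoms leaves that distortion behind. Shorten every input to the same position just after helix 8, predict about 100 new models each, and shortlist from their helix 3 to helix 6 distances. The size of the bias is uncertain, so compare rankings before and after shortening. Confirm the candidates with a conformational assay before scaling up.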